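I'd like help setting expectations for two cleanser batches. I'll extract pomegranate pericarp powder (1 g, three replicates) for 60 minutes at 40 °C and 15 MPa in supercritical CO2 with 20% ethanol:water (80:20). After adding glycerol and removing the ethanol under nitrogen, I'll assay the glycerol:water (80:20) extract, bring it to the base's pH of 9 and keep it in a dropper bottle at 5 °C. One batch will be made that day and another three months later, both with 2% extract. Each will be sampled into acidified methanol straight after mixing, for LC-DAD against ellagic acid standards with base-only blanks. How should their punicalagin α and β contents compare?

Suppose your second batch came out low despite a good extract assay, clean blanks and a sound calibration. The step none of those checks covers is what happens after the assay, when you raise the extract to pH 9 and store it.

Refrigeration without preservative wouldn't worry me much by itself. Eighty percent glycerol suppresses microbial growth, and punicalagin is very soluble in polar media, although free ellagic acid may settle. At its native acidic pH, the extract could reasonably keep for three months.

At pH 9, however, many of punicalagin's phenolic groups are ionised and oxidise readily, while its ester bonds are open to base hydrolysis. A dropper bottle supplies headspace oxygen, and 20% water is ample for hydrolysis. Cold and glycerol slow these reactions, and the pH may drift down, but retaining 90% would require a half-life of about 20 months. Ellagitannins in alkaline water at room temperature last roughly hours to days, so even a thirtyfold slowdown would leave a large loss. Acidified methanol stops further damage at sampling but cannot undo it. The ellagic acid standards won't reveal the problem, and the sample's ellagic acid peak could even rise as punicalagin breaks down.

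Expect the three-month batch to contain much less of both punicalagin α and β, possibly too little to quantify after the fiftyfold dilution. The anomers interconvert, so they should fall together. The first batch should be much nearer 2% of the assayed concentration, provided you mix and quench promptly after adjusting the pH. To get matching batches, store the extract at its native pH in full, dark vials, preferably frozen, then re-assay it and adjust only the portion you need immediately before mixing. Punicalagin will also decay in the finished pH 9 cleanser, so the content at mixing won't represent its content on the shelf.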